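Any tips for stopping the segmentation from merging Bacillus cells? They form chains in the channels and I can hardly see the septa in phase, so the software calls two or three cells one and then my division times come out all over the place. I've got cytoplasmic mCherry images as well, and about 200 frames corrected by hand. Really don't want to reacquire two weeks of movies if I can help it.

You shouldn't need to reacquire. I'd retrain the segmentation on the mCherry images, with phase as a second input if your software allows it. A closed septum excludes cytoplasm, so it often shows as a dip in fluorescence well before the cells separate in phase.

First, plot mCherry intensity along a few merged chains, averaging across the cell width. If you see dips where the boundaries belong, the information is there.

- Fine-tune a bacterial Omnipose model, or DeLTA if you want mother-machine tracking too. Your 200 frames should be a good start, provided they include plenty of chains and mark septa consistently. Check those labels against mCherry, and hold out about 40 frames from separate movies for testing.
- For a quicker fix, keep your current masks and split them at dips in the lightly smoothed intensity profile. Tune the required depth on your corrected frames, and require each split to persist for two or three frames, dating the division to its first appearance.
- Use tracking to catch the remaining errors. Flag cells that merge again, reach about twice the usual division length, or divide into three. Review these rather than forcing a split, since some long cells will be real.

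Check the registration between channels before training, and avoid heavy smoothing or downsampling, which can erase the dips. Judge the result by missed and false divisions in a few hand-tracked lineages, because pixel overlap scores can look good despite merged cells. Missed divisions tend to give cycle times near twice the main peak, while late calls give a long cycle followed by short ones.

If the dips are too faint, you can still get elongation rates and length doubling times from whole chains, although these aren't individual division times. One short movie with a membrane stain such as FM 4-64 would then show how far your division calls lag behind septation.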